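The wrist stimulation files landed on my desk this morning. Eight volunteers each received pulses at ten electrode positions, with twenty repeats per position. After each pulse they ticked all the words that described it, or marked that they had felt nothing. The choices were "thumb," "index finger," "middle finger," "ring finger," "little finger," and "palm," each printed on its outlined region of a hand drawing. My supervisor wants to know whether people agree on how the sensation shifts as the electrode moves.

The natural first move is to correlate the volunteers' word proportions, so I'll consider whether anything rules that out. It fails when people express the same change through different words, as can happen with loose descriptions like "tingly" and "buzzy." The change then falls in different columns, and I would need to compare distances between stimuli computed within each person.

These words, though, are parts of the hand, marked on a drawing. Nobody ticks "thumb" as a personal way of saying "ring finger." Different ticks mean different felt locations, and I want that counted as disagreement. Distances could even conceal it, because a shift from thumb to index finger could look just like a shift from ring finger to little finger. I'll compare the words directly.

1. I'll remove unfelt trials, noting how many there were at each position.
2. I'll build a ten-by-six table for every volunteer, holding the proportion of remaining trials on which each region was ticked.
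3. Since the question is about shifts, I'll subtract each region's mean across positions within that volunteer.
4. I'll string each table into 60 values in the same order, compute Pearson's r for the 28 volunteer pairs, and take the mean.
5. I'll leave out one volunteer at a time to get a jackknife confidence interval, because pairs share people.
6. I'll repeatedly shuffle position labels within volunteers to find the agreement expected by chance.
7. I'll correlate tables from random halves of each person's trials and use 2r/(1+r) as their approximate reliability.

My supervisor will get the mean correlation and its interval, with plots of the raw proportions against electrode position. If reliability is good and agreement is poor, I'll report that moving the electrode shifts the sensation differently in different people.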